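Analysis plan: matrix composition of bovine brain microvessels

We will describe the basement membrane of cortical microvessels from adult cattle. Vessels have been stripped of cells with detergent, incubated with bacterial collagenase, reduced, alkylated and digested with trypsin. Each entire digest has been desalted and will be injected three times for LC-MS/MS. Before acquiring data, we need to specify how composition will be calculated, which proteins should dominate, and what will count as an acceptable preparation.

Our working expectation is that collagen IV will be a leading component alongside the laminins. Predicting a minor signal because collagenase fragments escape a tryptic search would overlook the NC1 domains. These resist collagenase and remain in an unfractionated digest. They probably supply intense tryptic peptides, although that explanation is untested.

We will confirm complete dissolution from centrifugation and microscopy of retained digest aliquots, search with trypsin specificity, and quantify by peptide peak area. Each share will be 100 × protein area / total matrix protein area. Cellular proteins will be excluded because their carryover varies. Both chains and family totals will be reported.

For orientation, collagen IV contributes roughly an eighth to a fifth of matrix signal in retinal vessels. That range may not transfer to bovine brain, so it will not be a pass criterion. We will instead look for prominent collagen IV with α1:α2 near 2:1, setting tolerances from our replicates. Weak signal will prompt inspection of solubilization and NC1 peptides. Low sequence coverage alone will not disqualify a preparation.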